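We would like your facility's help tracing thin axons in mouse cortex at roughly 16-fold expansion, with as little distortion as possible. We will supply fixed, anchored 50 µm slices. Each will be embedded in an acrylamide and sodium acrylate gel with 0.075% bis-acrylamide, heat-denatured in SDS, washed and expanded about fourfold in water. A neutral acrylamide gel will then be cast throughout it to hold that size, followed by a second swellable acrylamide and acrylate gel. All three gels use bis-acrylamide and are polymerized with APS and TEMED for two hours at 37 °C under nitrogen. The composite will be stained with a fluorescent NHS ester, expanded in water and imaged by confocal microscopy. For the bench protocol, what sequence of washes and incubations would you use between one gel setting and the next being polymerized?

The intervals between gels must leave each network able to swell evenly once the next has formed inside it. Using uncleavable bis-acrylamide throughout does not itself prevent further expansion, since a loosely crosslinked first gel can stretch beyond its size in water. Nitrogen limits oxygen inhibition, and anchoring should retain protein through denaturation. Salt would shrink the expanded first gel, but water washes and a neutral monomer solution largely avoid that.

Leftover monomer and initiator diffuse out during washing. Bis-acrylamide, however, has two vinyl groups, and some molecules will have reacted at only one end. Their free ends remain attached to the network, where no wash can remove them, and hot SDS cannot be relied on to destroy them. When the next gel polymerizes, its growing chains can incorporate those groups and bond the two networks together.

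Such bonds would act as extra crosslinks between networks that need to slide past one another. The likely result is reduced expansion, with uneven strain wherever the bonds are unevenly distributed. That would crowd or distort the thin axons being traced. Both the first and neutral gels carry this risk. Its size is uncertain, but exposing each to radicals without monomer should consume many of the remaining groups, and no dye is yet present to be damaged.

The recommended sequence therefore includes that treatment twice. After the first gel sets, denature it, wash out the SDS, and incubate it in fresh APS and TEMED, starting at about 0.2% each, for two hours at 37 °C. Wash in water at least three times for 30 minutes, continuing until its size is stable, so that residual initiator cannot set the next solution prematurely. Soak it in cold, activated neutral monomer solution, then polymerize. Rinse that composite, repeat the monomer-free treatment and washes, and equilibrate it in cold swellable monomer solution before the final polymerization. These timings are starting values, so check expansion and distortion on one slice before processing the batch.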